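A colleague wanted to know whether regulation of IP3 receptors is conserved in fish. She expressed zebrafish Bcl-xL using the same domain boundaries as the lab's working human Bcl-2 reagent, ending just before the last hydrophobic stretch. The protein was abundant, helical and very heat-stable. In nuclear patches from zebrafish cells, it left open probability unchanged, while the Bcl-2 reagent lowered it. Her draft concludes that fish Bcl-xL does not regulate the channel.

The conclusion is premature, because the omitted stretch is the membrane anchor. Purified Bcl-2 can inhibit IP3R1 without its anchor, whereas human Bcl-xL appears to need one. Borrowing the boundaries may therefore have created the apparent species difference. Heat stability offers no reassurance, since trimming can stabilize a protein while removing its activity.

She should express the complete fish protein with an N-terminal His6 tag and measure its intact mass. Bacteria can shorten the tail without visibly shifting the gel band. If that happens, she can try recovering protein from inclusion bodies.

Next she needs independent evidence that it works on membranes. She should titrate 8–500 nM into dye-loaded liposomes with 100 nM Bax and 20 nM cBid, looking for reduced release relative to wells without Bcl-xL. She can then patch at submaximal IP3 with 0.1, 0.3 and 1 µM, alongside vehicle, her original construct and Bcl-2.

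Evidence for the anchor requirement is slim even for the mammalian channel, so only this direct comparison can show whether it applies in fish.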